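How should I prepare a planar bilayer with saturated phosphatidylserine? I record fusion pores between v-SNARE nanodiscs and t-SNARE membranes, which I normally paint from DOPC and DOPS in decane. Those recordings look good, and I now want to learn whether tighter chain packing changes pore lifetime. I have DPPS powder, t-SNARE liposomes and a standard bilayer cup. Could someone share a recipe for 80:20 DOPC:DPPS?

**Best answer:** Deliver the lipids from water and add decane last. Painting requires dissolved lipid, and DPPS is too insoluble in decane, so expect failed membranes or less DPPS than you weighed out. Neither warming nor chloroform premixing is a dependable fix. Returning to DOPS would remove the packing you want to study.

1. Suspend the lipids in pure water at 30 mM total. Each mass is total concentration × volume × mole fraction × molecular weight, giving 18.9 mg DOPC and 4.5 mg DPPS for 1 mL.
2. Mix 5 µL with 1 µL of t-SNARE liposomes (about 400 µM lipid and 400 nM protein). This replaces later liposome fusion.
3. Place the droplet over the aperture and dry the cup horizontally in a vacuum desiccator for 60 minutes.
4. Mount it immediately and fill the interior (trans) with 25 mM HEPES, 10 mM KCl, pH 7.4.
5. Press firmly on the cup's top to push buffer through the lipid plug.
6. Fill the cis chamber with 25 mM HEPES, 100 mM KCl.
7. Reseal with a fine brush dipped in plain decane, which helps the hydrated lipid form a bilayer.
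8. Exchange the cis buffer to clear loose material. Confirm thinning by capacitance and a quiet baseline, then add nanodiscs.

Use less t-SNARE if you see multiple pores. Remake your DOPS controls this way too, so that only composition differs.

A seal does not prove that DPPS is present. With synaptotagmin-1 nanodiscs, 0.5 mM free calcium should enlarge and stabilize pores in DOPS but not DPPS, while synaptotagmin-7 should still lengthen DPPS openings roughly tenfold.

The evidence is limited to 20% PS in DOPC, with incorporation inferred from function. The membrane still contains solvent, other lipids need validation, and other proteins may not survive drying.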